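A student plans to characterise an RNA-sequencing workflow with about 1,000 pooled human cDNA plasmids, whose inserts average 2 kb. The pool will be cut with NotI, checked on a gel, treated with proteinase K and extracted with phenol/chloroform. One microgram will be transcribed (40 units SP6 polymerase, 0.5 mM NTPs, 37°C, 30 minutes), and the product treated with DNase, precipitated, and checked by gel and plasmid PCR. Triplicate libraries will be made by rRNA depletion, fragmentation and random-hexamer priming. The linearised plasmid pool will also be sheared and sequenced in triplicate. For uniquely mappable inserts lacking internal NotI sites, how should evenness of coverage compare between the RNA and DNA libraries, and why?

Every position in an insert is equally abundant in its plasmid, and shearing breaks DNA fairly randomly. The DNA libraries should therefore show only modest variation, mostly from GC-dependent amplification and sampling.

The RNA passes through more selective steps. Depletion probes can capture sequences resembling rRNA, fragmentation depends partly on structure, hexamers prime some sequences better than others, and folding impedes reverse transcriptase. Transcript ends are also undersampled, whereas plasmid inserts are flanked by vector.

Early release by SP6 could add a decline towards the 3′ end. However, SP6 routinely copies 2 kb from clean linear templates at these nucleotide concentrations, and extensive truncation would shift the product downwards on the gel. A minority of short products would mainly add a gentle slope, too little to change the comparison.

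The RNA libraries should be clearly less even than the DNA libraries, with transcript-specific peaks and troughs, often severalfold, that recur across the triplicates and arise mainly from the RNA-specific steps of library preparation.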